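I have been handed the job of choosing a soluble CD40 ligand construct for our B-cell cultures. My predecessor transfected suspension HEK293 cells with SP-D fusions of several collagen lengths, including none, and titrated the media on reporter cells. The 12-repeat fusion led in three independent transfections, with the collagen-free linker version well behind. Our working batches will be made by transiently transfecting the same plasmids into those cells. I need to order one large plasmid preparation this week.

The usual approach is to take the most active supernatant and make that construct, and its flaw is the assumption that yield carries over from screening to production. That can fail when transfer plasmids are screened in poxvirus-infected cells and the product is a recombinant virus. Collagen-containing SP-D fusions may then express poorly from the genome and fall behind a collagen-free design. The evidence is narrow, but for such a project I would build both viruses and compare their output.

Our batches, however, will come from the same plasmids, in the same cells, by the same transfection process. The gene never moves into a viral genome. The screen was simply a small production run, so I can use its ranking.

First, I will check that the transfections used equal DNA amounts, cell densities and harvest times, and that medium from the empty-plasmid control gave only background signal.

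Second, I will read off the dilution factor at which each supernatant reaches a fixed signal below saturation. That is roughly proportional to concentration multiplied by activity per unit protein, which is what matters when we add conditioned medium by volume.

Third, I will make sure that the lead is larger than the scatter among the three transfections. The existing curves should answer this without new experiments.

Fourth, I will verify the sequence of the 12-repeat plasmid and order the large preparation of that construct alone. I have no reason to carry the weaker, collagen-free version through production as insurance.

Finally, I will give the first batch our normal release checks, titrating it beside a saved screening aliquot and setting the working dilution on B cells. If its activity is low, a reducing blot will help me tell low yield from poorly functioning protein, as it would for any reagent.

My choice is the 12-repeat fusion, and the order can go out this week.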